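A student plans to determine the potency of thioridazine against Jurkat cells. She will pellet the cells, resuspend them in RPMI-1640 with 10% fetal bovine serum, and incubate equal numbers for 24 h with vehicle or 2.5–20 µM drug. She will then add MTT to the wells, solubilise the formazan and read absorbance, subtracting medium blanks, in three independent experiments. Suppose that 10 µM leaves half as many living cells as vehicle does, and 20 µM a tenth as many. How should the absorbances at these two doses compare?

The MTT goes into wells that still contain thioridazine, a phenothiazine that can be oxidised to a radical cation and to sulfoxides. Since the assay measures a reduction, it is reasonable to ask whether the drug could make formazan itself. Medium blanks would not correct for this, and any extra colour would matter most at 20 µM, where the cell signal is smallest.

For that to happen, thioridazine would have to give electrons readily to MTT in neutral medium. However, oxidising a phenothiazine of this kind takes a fairly strong oxidant, enzymatic activation or ultraviolet light, and MTT is a weak oxidant. The compounds that reduce it directly are good electron donors such as ascorbate, thiols and polyphenols. The drug is also dilute, at no more than 20 µM against roughly 1 mM MTT in a usual protocol, so a small fraction reacting would give negligible colour. Altered metabolism in the surviving cells could shift the readings somewhat, but hiding the difference would require those at 20 µM to reduce several times more dye each than those at 10 µM, which is implausible at the more toxic dose.

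The absorbances should therefore follow living cell number. With the cells in the assay's linear range, the blank-subtracted reading will be about 50% of vehicle at 10 µM and about 10% at 20 µM. **The absorbance at 10 µM should be about five times that at 20 µM.** For example, if vehicle wells read 0.80, the two doses would read about 0.40 and 0.08, placing the 24 h IC50 near 10 µM.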